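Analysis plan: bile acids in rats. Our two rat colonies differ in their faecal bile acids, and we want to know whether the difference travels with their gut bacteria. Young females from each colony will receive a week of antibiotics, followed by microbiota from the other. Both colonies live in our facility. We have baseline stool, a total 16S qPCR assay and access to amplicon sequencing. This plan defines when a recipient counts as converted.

Conversion will be judged by composition. Total 16S copies can rebound within days in animals given nothing, so qPCR cannot decide it.

Using untreated rats, we will score each variant as log2(donor/recipient abundance) + log2(donor/recipient prevalence). Among variants with adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones. Converted rats must approach donor counts of the former and retain few of the latter. Untreated and antibiotics-only rats will be sampled alongside them.

Each recipient will live with one untreated female donor. In depleted Jackson mice, a Taconic cage mate produces a donor-like community in about a day, whereas faecal or caecal gavage needs about a week. Those timings may not hold in rats, so we will sequence on days one and three, then weekly.

Each direction gets its own four-week pilot. Despite antibiotics, gavage can establish one way and fail the other, and shared caging is not a proven remedy. Bile acids will be interpreted as transfer effects only where conversion is verified.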